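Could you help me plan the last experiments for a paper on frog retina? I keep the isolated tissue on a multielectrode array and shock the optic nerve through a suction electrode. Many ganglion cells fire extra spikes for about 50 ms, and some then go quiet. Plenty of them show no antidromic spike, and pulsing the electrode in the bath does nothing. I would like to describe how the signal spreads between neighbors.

First establish whether the extra spikes come from neighbors at all. Neither of your observations excludes a change in the cells' own excitability caused by stimulating the nerve.

The key experiment is to record the same cells before and during 100 µM meclofenamic acid, a gap-junction blocker, scoring each phase separately. Choose cells firing above 1 Hz and give 100–200 shocks, 1–1.5 seconds apart, in darkness. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare rates with the preceding 320 ms by bootstrapping trials, with Bonferroni correction.

Expect the quiet period to disappear, showing that the drug acted, while the extra spikes remain. If so, coupling alone is unlikely to explain them. Separately apply 100 µM picrotoxin with 1 µM strychnine. Losing the quiet period again supports feedback through coupled inhibitory amacrine cells.

These expectations rest on limited salamander evidence, so let your frog recordings decide. Call intrinsic excitability plausible at most, since incomplete blockade, excitatory synapses and efferent fibers remain possible.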